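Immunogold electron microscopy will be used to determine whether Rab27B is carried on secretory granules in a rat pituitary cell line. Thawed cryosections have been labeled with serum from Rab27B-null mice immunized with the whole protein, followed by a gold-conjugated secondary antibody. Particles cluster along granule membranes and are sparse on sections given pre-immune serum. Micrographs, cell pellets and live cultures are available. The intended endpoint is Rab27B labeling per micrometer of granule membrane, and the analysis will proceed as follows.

First establish how much Rab27B and Rab27A this rat line contains. Probe for each in 25 µg of lysate beside a Rab27B-rich tissue and roughly 2–8 ng of purified standards, adjusted to bracket the bands. Expression in mouse pituitary is no substitute.

Counting gold alone cannot identify the protein, because both paralogs associate with granules. The immunized mice may have made antibodies that bind Rab27A despite expressing it, and their pre-immune serum would not reveal this. In a simple linear model, Rab27B's share of labeling is T/(T + rP), where T is Rab27B abundance, P is Rab27A abundance and r is relative reactivity toward Rab27A. When T is tiny, nearly every particle may mark Rab27A.

Blots cannot predict cross-reactivity in fixed sections, so next label control cells and verified knockouts of each paralog in parallel. Attribute to Rab27B only the particle density lost with its deletion. If Rab27A contributes, adsorb the serum against it and retest. If Rab27B is undetectable, choose an expressing line and describe the existing micrographs only as granule labeling by the antiserum.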